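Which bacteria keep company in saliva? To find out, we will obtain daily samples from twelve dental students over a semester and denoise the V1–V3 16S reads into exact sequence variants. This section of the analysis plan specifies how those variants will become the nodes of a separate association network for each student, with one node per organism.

Genome evidence will define the nodes. For every strongly correlated pair, we will identify both sequences in a curated oral database and align them to whole genomes from both taxa and neighboring species. Closely tracking variants become one node if a single genome contains each exactly, at separate positions. Autocorrelation will not veto this, because resident strains may differ in copy proportions. Variants that fit different taxa and fit each other's genomes badly remain two nodes, since even a constant ratio can reflect shared habitat. Networks will be drawn both ways for similar variants that no genome unites.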